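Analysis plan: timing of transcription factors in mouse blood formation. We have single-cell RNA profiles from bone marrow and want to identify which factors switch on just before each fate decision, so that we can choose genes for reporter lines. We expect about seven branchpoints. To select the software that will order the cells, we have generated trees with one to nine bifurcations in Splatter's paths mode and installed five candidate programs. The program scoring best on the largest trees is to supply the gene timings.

Software selection will wait until the simulated geometry is verified. Splatter does not force new branches away from old ones, so larger trees accumulate false contacts. These hurt programs unequally, and the wrong winner could misdate our factors.

1. In normalized expression and every embedding, we will calculate the fraction of nearest-neighbour edges linking branches with no shared branchpoint. Because this diagnostic is unvalidated, we will also inspect plots coloured by true branch. Contacts everywhere implicate the simulation. Contacts in one embedding will prompt a retry with more dimensions.
2. We will plot this fraction against bifurcation count, and accuracy against it within each count. Only levels with rare contacts will enter the main comparison. Others will be reported separately.
3. We will repeat everything in PROSSTT, keeping cells per branch constant.
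4. We will score branches by normalized mutual information, and ordering along the longest true trajectory by (C − D)/(C + D), counting concordant and discordant cell pairs.

Reporter genes will be chosen using a program that leads on well-separated trees from both simulators. If none does, we will favour genes whose timing agrees across programs.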